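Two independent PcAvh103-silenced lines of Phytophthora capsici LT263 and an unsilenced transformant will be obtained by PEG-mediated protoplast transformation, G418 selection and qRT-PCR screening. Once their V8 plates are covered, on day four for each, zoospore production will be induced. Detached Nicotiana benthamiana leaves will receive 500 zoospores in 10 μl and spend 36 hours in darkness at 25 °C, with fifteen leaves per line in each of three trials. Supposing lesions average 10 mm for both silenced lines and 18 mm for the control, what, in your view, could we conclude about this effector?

PEG-mediated transformation introduces a silencing construct into protoplasts, which regenerate under G418 selection, and qRT-PCR then identifies lines in which the target transcript has fallen. Each line carries its own integration events and has been through a stressful regeneration, so any one of them may behave oddly for reasons unrelated to the gene. An unsilenced transformant is the right comparator because it has had the same treatment, and agreement between two independent silenced lines makes a chance insertion effect an unlikely explanation.

One might still wonder whether the silenced lines are simply sickly, since a slow-growing culture would also make small lesions. For poor general growth to explain 10 mm against 18 mm, they would need to spread at very roughly half to two-thirds of the control rate, and would then take around six or seven days to cover a plate that the control covers in four. All three lines cover their plates on day four. That observation could hide a slight difference, but not one of the size required. Every leaf also receives 500 zoospores, so any difference in spore yield is removed at inoculation.

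The lesion difference can therefore be read as an effect on infection. Taking the measurements as diameters, silencing reduces them by about 44%, which corresponds to roughly 70% less lesion area. With 45 leaves per line, and assuming ordinary scatter and a similar pattern in all three trials, this would be a convincing result.

We could conclude that PcAvh103 contributes to virulence and is needed for full lesion development by P. capsici on detached N. benthamiana leaves. The silenced lines still cause disease, as expected when a pathogen has many effectors and silencing leaves some transcript behind.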